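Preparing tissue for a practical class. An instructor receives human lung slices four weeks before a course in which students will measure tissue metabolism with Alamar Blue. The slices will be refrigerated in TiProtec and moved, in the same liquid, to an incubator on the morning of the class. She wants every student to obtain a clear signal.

The natural choice is to include every protective additive, but here she should leave out the iron chelators, deferoxamine and LK 614. Although they barely affect metabolism over a fortnight, they can lower it about twofold by week three and fivefold by week four. Live/dead staining conceals the loss because membranes stay intact. Evidence is sparse, so when spare tissue is available, she should store one donor's slices both ways for four weeks, rewarm them as the class will, and choose by Alamar Blue activity relative to fresh tissue.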